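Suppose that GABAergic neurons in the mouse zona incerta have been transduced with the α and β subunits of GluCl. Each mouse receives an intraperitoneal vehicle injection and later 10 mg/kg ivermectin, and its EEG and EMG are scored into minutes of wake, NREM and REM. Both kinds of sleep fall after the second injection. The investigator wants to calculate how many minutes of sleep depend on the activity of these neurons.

Begin with what contributes to each recording. For one state in one time window, let B be a mouse's minutes after vehicle. Ivermectin adds a direct drug effect, D, and a silencing effect, S. Apart from noise, the paired change is:

Δ(αβ) = (B + D + S) − B = D + S.

Pairing removes B but leaves D, and adding mice only measures the sum more precisely. At 10 mg/kg, D can be positive for wake and negative for NREM and REM. The observed loss is therefore compatible with S = 0, or even with a hidden gain in sleep. It supports no claim about the neurons yet.

A second equation comes from mice given the same surgery but only the β subunit. They have no functional channel, so Δ(β) = D, and:

S = Δ(αβ) − Δ(β).

This subtraction assumes that the effects add, so it is safest where D is near zero and silencing still works. That range appears narrow: 5 mg/kg can meet both conditions, whereas 2.5 mg/kg may leave sleep unchanged even with both subunits. These figures rest on little evidence, with propylene glycol as the vehicle, and supply no value for D. The procedure must therefore measure it.

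1. In β-only mice, record 24 baseline hours and at least 48 hours after each candidate dose, beginning at 5 mg/kg. Reject any dose that moves any state, and require confidence intervals that exclude shifts comparable to the expected S.
2. Establish that the dose silences two-subunit cells on day two, by electrophysiology or c-Fos with a cell-type marker.
3. Inject both groups with vehicle first and ivermectin second at one circadian time, recording for four days.
4. Compute S for each day's light and dark phases, since pooling can dilute a delayed or phase-specific effect. Test it through the group × treatment interaction.
5. Measure D again under challenges such as sleep deprivation, where it may no longer be negligible.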